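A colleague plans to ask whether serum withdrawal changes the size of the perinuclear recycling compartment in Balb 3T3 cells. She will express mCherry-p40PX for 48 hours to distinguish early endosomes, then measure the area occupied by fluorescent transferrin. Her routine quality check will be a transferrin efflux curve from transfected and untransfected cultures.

The probe eliminates the compartment she wants to measure while leaving efflux normal. Whether it masks PI3P or alters the membrane, she needs images. She should load transferrin for 45 minutes, stain Rab11a, and score central clusters of both by confocal microscopy in a few dozen expressing cells, including dim ones. Untransfected neighbours, mCherry alone and non-binding R57Q provide the comparisons. If clusters are lost, briefer or weaker expression is worth trying, with fresh imaging. Unless that matches the controls, she should withdraw serum from probe-free cells and stain endogenous EEA1.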